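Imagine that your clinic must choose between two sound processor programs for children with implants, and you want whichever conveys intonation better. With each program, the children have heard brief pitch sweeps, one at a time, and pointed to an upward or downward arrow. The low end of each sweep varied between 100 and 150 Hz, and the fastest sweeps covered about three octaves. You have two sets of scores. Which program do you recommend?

Look at those three octaves. Your fastest falls begin around a thousand hertz, and listeners tend to call anything high "up", however you randomize the low end. A program that makes height more noticeable could therefore lose points unfairly.

Before choosing, retest both programs with three sounds per trial. Play a reference, then the same sweep and its reversal in random order, and ask which one changed. All three share one range, so height largely drops out. Allow generously for lapses, and compare thresholds at a low criterion, where the two directions' z-transformed accuracies sum to 0.77.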